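Plant pathologists tend to assume that removing a fungal protein's predicted secretion signal affects only secretion. Yet an unusually long deletion can also prevent recognition by a plant immune receptor, possibly by removing residues that stabilize the protein.

Likewise, chelating calcium to withhold a germination signal from Clostridioides difficile spores probably removes a trace cofactor as well, so the signal appears essential. Each manipulation overshoots its purpose, and the resulting failure invites the wrong explanation.

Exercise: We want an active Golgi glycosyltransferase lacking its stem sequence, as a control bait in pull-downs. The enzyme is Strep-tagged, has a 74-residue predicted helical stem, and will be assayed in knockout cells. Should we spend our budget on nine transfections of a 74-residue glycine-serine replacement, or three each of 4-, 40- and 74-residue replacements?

Solution: This manipulation also takes away more than intended, confusing the source of any failure. Sequence corresponds to the two signals, and helical geometry to the extra residues and trace calcium. Extended chains cover about 3.5 Å per residue against a helix's 1.5 Å. Nine replicates might precisely measure a penalty for excess reach, convincing us that no fully active control is possible.

Choose the three replacements. Matching residues does not match length, and linkers can err in either direction. One of about half the count can preserve activity lost at the full count, although this rests on a single enzyme. Compare activity per amount of enzyme with wild type, decide from the best linker whether the sequence is dispensable, and take that construct forward.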